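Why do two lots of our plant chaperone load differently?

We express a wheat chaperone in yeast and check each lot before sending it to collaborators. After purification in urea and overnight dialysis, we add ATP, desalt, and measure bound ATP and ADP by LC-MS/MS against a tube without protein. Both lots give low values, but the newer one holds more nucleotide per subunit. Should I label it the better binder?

First find out what each lot holds when you add nothing. Nucleotide from the expression host can survive denaturation and dialysis, so your lots may have differed before the assay began. A tube without protein cannot show that. Evidence for such retention is slim and comes from bacterial expression, so test your yeast material directly.

Extract some of each untouched stock. Then take each lot through the assay with and without ATP, alongside ATP-only and buffer-only tubes. Desalt identically, measure recovered protein, and extract with 80% methanol containing labeled standards. Calibrate in nucleotide-free matrix.

For ATP and ADP separately, calculate in moles:

Gain = (lot with ATP − ATP only)/recovered subunits − (lot without ATP − buffer)/recovered subunits.

Use each sample's own recovery, and list both terms and the gain on the lot sheet. Rank the lots only if their gains differ beyond replicate uncertainty. If the second term is substantial, first repeat with ATP labeled differently from your standards, since a lot that swaps old nucleotide for new shows no gain.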